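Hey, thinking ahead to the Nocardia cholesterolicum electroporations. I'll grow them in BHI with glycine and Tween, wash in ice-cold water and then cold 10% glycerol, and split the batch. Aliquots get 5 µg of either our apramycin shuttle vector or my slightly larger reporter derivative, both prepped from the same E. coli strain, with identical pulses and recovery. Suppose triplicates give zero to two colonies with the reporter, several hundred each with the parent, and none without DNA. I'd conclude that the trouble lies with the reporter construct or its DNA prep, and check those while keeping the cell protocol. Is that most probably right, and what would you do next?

The comparison is informative because both plasmids meet the same batch of cells, pulse, recovery and selection. Several hundred parent colonies would show that the cells are competent, and empty plates without DNA would make spontaneous apramycin resistance an unlikely explanation. Poor wall weakening or harsh washing should hurt both plasmids.

Size differs, so 5 µg of reporter contains fewer molecules, but a slight increase should not cost a hundredfold or more. Restriction deserves more thought. Using the same E. coli strain gives both plasmids the same methylation system, although the insert could add sites recognised by a Nocardia enzyme. That would still be a problem specific to the construct, as would a toxic reporter or an insertion that disrupts replication or resistance.

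The preps also differ. Equal absorbance readings can conceal RNA, chromosomal DNA or damaged plasmid, and carried-over salt can spoil a pulse despite identical settings. The recorded time constants would help reveal the latter.

The proposed conclusion is therefore very probably right, and the cell protocol should stay. The next step is to make fresh preps of both plasmids side by side, confirming amount and integrity on a gel and sequencing the whole reporter plasmid. Then repeat the electroporation, including an aliquot given parent mixed with the original reporter prep. A collapse in that aliquot would suggest an inhibitor in the prep, while rescue by fresh DNA would implicate the old prep more generally. If clean, correct reporter still fails and the mixture transforms well, the insert becomes the leading suspect, through toxicity, restriction or interference with plasmid maintenance.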